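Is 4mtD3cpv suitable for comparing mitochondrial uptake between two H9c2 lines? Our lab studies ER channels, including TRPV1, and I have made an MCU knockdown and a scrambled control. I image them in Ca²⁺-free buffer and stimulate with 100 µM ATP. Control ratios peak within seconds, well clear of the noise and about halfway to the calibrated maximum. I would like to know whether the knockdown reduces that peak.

Yes, keep the sensor you have. It runs into trouble when Ca²⁺ seeps out of the ER, as it can through intracellular TRPV1. SERCA then recovers much of the Ca²⁺, and the matrix may stay so near its resting 0.1 µM that you need mito-R-GECO1 to see anything.

Your stimulus, however, is ATP. It opens IP₃ receptors and delivers a rapid burst, which suits a probe with a Kd around 0.6 µM. Your control peaks also sit comfortably between the noise and the ceiling, leaving room to see a reduction.

Subtract background from both channels, divide acceptor emission by donor emission, and measure each cell's peak change from its own baseline. Use identical optical settings and the same time in Ca²⁺-free buffer for both lines, and compare them across independent preparations. Report resting ratios as well. Before attributing a smaller peak to uptake, check that ATP releases similar amounts of ER Ca²⁺ in each line. The ratio will help protect your comparison against differences in expression and focus.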